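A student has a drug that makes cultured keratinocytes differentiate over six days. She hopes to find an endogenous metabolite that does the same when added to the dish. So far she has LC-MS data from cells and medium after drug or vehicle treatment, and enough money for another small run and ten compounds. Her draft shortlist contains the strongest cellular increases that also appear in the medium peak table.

**Question 1. What could her shortlist miss, and what could it wrongly include?**

It could miss a secreted signal. Cellular abundance reflects synthesis and uptake minus consumption and export, so an active molecule may decline inside while remaining too dilute outside for peak picking. Either of her filters would remove it. Meanwhile, the strongest increases may be drug responses unrelated to differentiation.

**Question 2. How should she build a better one?**

Above all, she needs a comparator that shares the drug's target or structure but does not cause differentiation. It must reach its target, or its inactivity tells her little.

She should use a pilot expression time course to choose a time before differentiation develops, then profile cells and medium from baseline, vehicle, drug and comparator groups together. Six replicates is a reasonable start. After removing medium ingredients and changes shared with vehicle, she keeps significant increases and decreases.

ANOVA with Tukey's test then gives three tiers. In the first, the drug differs from both controls and the comparator resembles vehicle. The second holds other drug–comparator differences, and the third holds shared responses. A modest specific fall thus outranks a huge shared rise.

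Finally, she integrates every candidate in the raw medium data by mass and retention time, with the intensity threshold off. Those rising there move up, even if they fell in cells. Undetectable ones remain eligible.

**Question 3. What would make a candidate convincing?**

It must induce differentiation in a dose series while preserving viability. She should buy the exact top molecules, using class representatives only lower down, since close relatives can differ in activity. She should compare hits with structural neighbors and breakdown products.

To distinguish production from depletion, she should measure the biosynthetic enzyme and trace each labeled building block, because a large endogenous pool can swamp one label. Claiming secretion also requires excluding leakage from damaged cells. These checks matter because the strategy rests on narrow evidence, and many decreases simply mean greater consumption or less synthesis.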